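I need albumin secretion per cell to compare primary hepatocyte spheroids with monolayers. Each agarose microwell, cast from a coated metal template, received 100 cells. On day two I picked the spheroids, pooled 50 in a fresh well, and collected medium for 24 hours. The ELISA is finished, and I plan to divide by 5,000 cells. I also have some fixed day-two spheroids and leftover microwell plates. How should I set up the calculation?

Use secretion rate = albumin mass / (50 × measured cells per spheroid × collection time). Your 5,000 assumes that every seeded cell was transferred in a spheroid.

Releasing a template, even a coated one, can scar agarose so that cells lodge above the aggregate. Most would still have been there when you picked on day two. If half stayed behind, your calculated secretion would be half the real value. How much any given template loses is uncertain, so no standard correction will serve.

Recreate the seeding in leftover plates from each casting, with fluorescent hepatocytes. Establish delivery from about ten test dispenses of stirred suspension. On day two, scan several wells over their full height and subtract the cells outside each spheroid from the delivered number. Then count nuclei in your fixed spheroids as a direct check on the original run, allowing for hepatocytes with two nuclei.

State both the seeded and incorporated counts, with standard deviation, wells examined and time. Keep 5,000 only if delivery was accurate and essentially nothing was left outside.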